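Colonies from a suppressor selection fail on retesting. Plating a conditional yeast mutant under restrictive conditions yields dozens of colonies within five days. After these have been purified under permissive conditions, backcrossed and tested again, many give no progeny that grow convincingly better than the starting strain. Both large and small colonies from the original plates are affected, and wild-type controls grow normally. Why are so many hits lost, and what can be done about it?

Most likely, many colonies never carried a stable, single suppressor mutation. Because the retest comes after both purification and a cross, there are several places to lose them:

- Aneuploidy or gene amplification is the best bet. Extra copies often suppress, but are lost during permissive growth or meiosis. Purify under selection and check sequencing read depth.
- Leaky selection lets unchanged cells grow, especially as small colonies on crowded plates. Plate fewer cells and tighten the conditions, by 1 to 2°C for a ts allele.
- Suppression may need two mutations or a particular background. Cross to an isogenic strain carrying the same conditional allele, so every spore is informative, and score about 20 tetrads.
- Mitochondrial changes can disappear in a cross. Check for petites on glycerol.

To distinguish these, take a dozen hits and spot cells from the original colony, the purified stock and the progeny beside the parent, at the original and a slightly milder restriction. Failure throughout suggests leakiness, loss on purification suggests instability, and loss only after crossing points to aneuploidy or more complex inheritance.

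Next time, select from independent cultures, restreak under restriction and freeze immediately. Cross only hits that still grow after a permissive passage, and favour those segregating 2:2. If few survive, mild EMS mutagenesis will raise the share of point mutations.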